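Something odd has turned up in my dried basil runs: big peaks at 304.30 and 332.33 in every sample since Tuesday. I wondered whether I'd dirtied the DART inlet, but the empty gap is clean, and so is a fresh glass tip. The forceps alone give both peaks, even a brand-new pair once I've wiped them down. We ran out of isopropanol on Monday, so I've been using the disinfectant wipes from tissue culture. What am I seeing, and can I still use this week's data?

You're almost certainly seeing benzalkonium chloride from the disinfectant wipes. The peaks at 304.30 and 332.33 match its C12 and C14 cations, and it stays on the forceps after the liquid dries. The clean gap and glass tip show that your inlet is fine. Check the wipe label, where it may be called alkyl dimethyl benzyl ammonium chloride.

To get running again:

1. Use new, unwiped forceps, or wash the old ones with detergent, rinse well with water and sonicate in methanol or ethanol for 10 minutes. Either solvent also replaces isopropanol between samples.
2. Change your gloves and clean anything else you wiped that touches the basil.
3. Run the forceps alone and check that both peaks have gone.
4. Run fresh basil from a portion the wiped forceps never touched. Benzalkonium also occurs as a real food residue, so investigate it if it appears there with clean blanks.

Much of this week's data should be usable for qualitative work. Basil compounds that you identified clearly still count, but the contaminant may have suppressed other ions, so weak or missing peaks and relative intensities are less trustworthy. Those runs can't tell you whether the basil itself contained benzalkonium.

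Before cleaning the forceps, save their spectrum at your usual temperature as an exclusion list. The wipes may contribute more than those two peaks, including another homologue at 360.36 and thermal breakdown products around 214.25 and 242.28. Exclude whatever appears, along with its isotope peaks, before normalising to total signal, though this won't undo suppression.

Then rerun three or four representative samples and compare them with the cleaned-up spectra. If they agree within your normal repeatability, keep the week's screening results with a note about the contamination. I'd rerun anything intended for quantification or a fingerprinting model, which could otherwise separate your samples by the day you changed wipes.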